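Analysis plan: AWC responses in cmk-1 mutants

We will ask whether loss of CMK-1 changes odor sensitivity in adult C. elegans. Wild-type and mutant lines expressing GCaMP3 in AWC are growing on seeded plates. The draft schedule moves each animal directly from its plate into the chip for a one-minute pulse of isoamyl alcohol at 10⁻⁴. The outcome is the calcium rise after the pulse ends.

Expected result. Wild-type adults taken straight from food should average near zero, because their removal response requires prior food deprivation. Mutants lacking CMK-1 can respond whether fed or starved, so the draft schedule could make lost feeding-state control look like heightened sensitivity.

Design. We will image both genotypes fed and starved, with at least ten animals per condition. A pilot using separate wild-type animals at 0, 15, 30, 60 and 120 minutes off food will identify the shortest reliable interval. Time off food, including time in the chip, will be logged and matched between genotypes.

Measurement. We will calculate ΔF/F₀ = (F − F₀)/F₀, with F₀ taken from a fixed baseline window, and plot individual peaks beside the mean. Buffer-only switches in every condition will show the peaks produced by noise and spontaneous activity.

Interpretation. Flat fed traces will not count as equipment failure if starved wild types respond in the same session. Because laboratories disagree about this feeding effect, we will verify it in our wild types before interpreting any genotype difference.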